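Jurkat cells and primary human T cells can engulf anti-CD3-coated beads. A short distance between the microtubule-organizing center (MTOC) and a bead may therefore reflect uptake rather than polarization toward a synapse. In any cell, distance alone cannot distinguish a surface contact from an enclosed bead.

Jurkat uptake can be efficient, although the evidence is only a passing observation, and deep wrapping at a real synapse could look similar. Primary human CD4+ T cells can partly or fully engulf 2.8 µm anti-CD3 beads within minutes, and resting human T cells can also engulf anti-CD3/CD28 beads. Uptake depends on the coating and may vary with timing, and larger beads shouldn't be assumed to prevent it. How much it biases scoring isn't established.

For Jurkat cells, default to a flat stimulatory surface, which cannot be engulfed. This is a workable recipe:

1. Coat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C.
2. Incubate 1 × 10^5 cells with 1 µg/ml anti-CD3 (clone UCHT1) for 20 minutes on ice.
3. Transfer them to the chambers for 15 minutes at 37°C, then fix with warm 4% paraformaldehyde for 20 minutes.
4. Stain the MTOC and acquire z-stacks of random fields. Score every cell, reaching at least 70 per condition.
5. Call a cell polarized when xz and yz views show its MTOC both centered and at the stimulatory surface.

Use cells on a non-activating adhesive surface to set any numerical cutoff. Because spreading flattens cells, consider also reporting MTOC height divided by cell height.

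Before scoring beads with any T cell, check uptake in each condition. After fixation but before permeabilization, label exposed bead antibody with fluorescent anti-mouse IgG, using free beads as the positive control. Enclosed beads stay unlabeled. Add a membrane or actin stain, and classify 50–100 contacts in z-stacks as external, deeply wrapped or enclosed.

For primary cells, a workable assay uses 4.5 µm anti-CD3 beads for 15 minutes at 37°C. Count an MTOC as polarized if it lies less than 4 µm from the center of a confirmed external bead. Exclusion has limits, because discarding many cells could leave an unrepresentative sample.

Beads remain appropriate for routine activation or expansion, where their position doesn't matter. For polarization, keep them if uptake is rare and similar across conditions, scoring only external beads and reporting the exclusions. If uptake is common or differs between conditions, switch to a flat surface.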